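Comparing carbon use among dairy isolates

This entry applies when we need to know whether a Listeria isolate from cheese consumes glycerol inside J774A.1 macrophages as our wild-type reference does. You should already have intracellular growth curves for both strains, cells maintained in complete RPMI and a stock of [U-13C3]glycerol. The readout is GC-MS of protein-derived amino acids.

Label without any glucose, and limit that period to about six hours.

1. Maintain the macrophages on glucose until infection, because they tolerate long withdrawal poorly.
2. On infecting, wash and add glucose-free RPMI supplemented with 20 mM tracer and 2 mM glutamine. Never add back a little glucose, even at later changes. Just 2.5 mM can erase host and bacterial labelling in cultures that look perfectly well.
3. Include the reference strain under identical conditions, since its labelling demonstrates glycerol delivery. A labelled glucose control cannot do that.
4. Collect at six hours and compare viability and colony counts with a glucose-fed infection to detect harm from withdrawal.
5. Measure host and bacterial protein separately, correcting for natural abundance. If neither is enriched, suspect delivery and repeat. An unlabelled isolate suggests a strain difference only when host and reference are labelled.

Support for the glucose effect is slim, and no safe concentration is known. Adding tracer to the glucose-fed dish will test it locally. Enrichments obtained during withdrawal may overstate ordinary glycerol use.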